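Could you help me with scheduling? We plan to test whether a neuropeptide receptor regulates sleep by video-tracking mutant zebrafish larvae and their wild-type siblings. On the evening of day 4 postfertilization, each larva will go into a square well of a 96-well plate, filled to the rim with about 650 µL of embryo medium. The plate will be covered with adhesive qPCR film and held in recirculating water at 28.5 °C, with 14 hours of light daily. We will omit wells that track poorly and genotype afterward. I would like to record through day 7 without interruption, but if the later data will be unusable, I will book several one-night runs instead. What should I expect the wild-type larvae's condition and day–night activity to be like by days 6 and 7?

We should first ask what could wear the larvae down by day 7. Food is one candidate, since the yolk is largely gone by day 5 or 6, but unfed larvae normally keep swimming and cycling through day 7. The film controls evaporation, the bath holds temperature, and most excreted ammonia remains in its less toxic ionized form near neutral pH.

Oxygen deserves more thought. At roughly 0.24 nmol per µL, each well starts with 650 × 0.24 = 156 nmol. If we assume a larva uses 5 to 10 nmol per hour, an airtight well would last between 156/10 and 156/5, or about 16 to 31 hours. We therefore depend on resupply, even for a one-night run.

However, a seal against evaporation need not be airtight. Oxygen passes through polystyrene and thin polyolefin films, and a swimming larva stirs its well. With such materials, we would expect oxygen to settle below saturation instead of running out. Polyester is a much better barrier, so the particular film could matter.

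Would we recognize a shortfall? Not necessarily, because a mildly hypoxic larva could track perfectly while its stillness is scored as sleep. Light-driven responses could persist too, and siblings sharing a plate would not protect us if sluggishness hid a genotype difference. That is a possible risk, though nothing stated shows it is happening.

On balance, we should book the continuous run. We can expect mostly healthy wild types on days 6 and 7, clearly active by day and sleeping more at night, perhaps with somewhat lower daytime activity by the end. I am about 80% confident of that. As our one precaution, we should first run wild types through day 7 with your film over half the plate and the other half open and topped up, checking that the sealed larvae do not progressively fall behind.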